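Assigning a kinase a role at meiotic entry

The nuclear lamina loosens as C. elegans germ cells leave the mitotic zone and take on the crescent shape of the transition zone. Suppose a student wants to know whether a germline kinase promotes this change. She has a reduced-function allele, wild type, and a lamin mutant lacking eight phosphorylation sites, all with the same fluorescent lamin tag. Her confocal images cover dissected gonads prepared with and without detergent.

Most people would first ask whether detergent still removes meiotic lamin. However, residual phosphorylation may support extraction while failing to move lamin inward, so the untreated gonads must also be scored.

Using mean intensities from single equatorial sections, calculate Q = (rim − background)/(interior − background) for each nucleus. Divide mean transition-zone Q by mean mitotic Q to obtain one replicate value per gonad. Wild type should fall below 1. A mutant value nearer 1 indicates impaired redistribution, even with normal extraction. Evidence for this added sensitivity is limited, so compare genotypes directly and set sample size from pilot variance.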